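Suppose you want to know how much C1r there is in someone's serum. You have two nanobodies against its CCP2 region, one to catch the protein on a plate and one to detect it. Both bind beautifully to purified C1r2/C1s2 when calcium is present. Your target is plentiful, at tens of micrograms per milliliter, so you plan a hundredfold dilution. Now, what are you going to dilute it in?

Choose a buffer with 5 mM EDTA and no added calcium, for samples and standards alike. Otherwise, you may see almost nothing. In serum, calcium holds C1r inside the C1 complex, probably shielding the sites you need. Your beautiful binding was measured without C1q. And although you can calculate that dilution should separate the complex, hundredfold may not do it. Chelation takes it apart deliberately. This hasn't been established for every binder, so test yours with and without EDTA. If you are uncovering epitopes, serum gains signal while purified C1r doesn't.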